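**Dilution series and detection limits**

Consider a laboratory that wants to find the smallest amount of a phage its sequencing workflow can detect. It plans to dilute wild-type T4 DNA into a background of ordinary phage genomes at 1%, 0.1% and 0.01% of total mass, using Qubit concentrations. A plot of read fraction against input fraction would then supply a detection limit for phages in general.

A curve built on T4 alone can misstate sensitivity in either direction. In phage mixtures measured by Qubit, this heavily modified genome earns about two to three and a half times its nominal share through single-stranded ligation, making the workflow look too sensitive. Multiple displacement amplification nearly removes it, making the workflow look far too insensitive.

Build the series by single-stranded ligation. Beforehand, digest RNA from the T4 stock and a lambda control, purify both, and measure each by NanoDrop and Qubit. Where T4's NanoDrop-to-Qubit ratio is clearly greater, divide it by lambda's to obtain k. A nominal fraction f then has a predicted read fraction of kf/(kf + 1 − f). With a supposed k of 3, the 1% point becomes about 2.9%.

The formula is only a starting estimate, with twofold error possible, and its fit at the deepest dilutions needs checking. Include at each level an unmodified genome absent from the background. Report T4's curve separately, and base the limit for ordinary phages on the unmodified genome.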